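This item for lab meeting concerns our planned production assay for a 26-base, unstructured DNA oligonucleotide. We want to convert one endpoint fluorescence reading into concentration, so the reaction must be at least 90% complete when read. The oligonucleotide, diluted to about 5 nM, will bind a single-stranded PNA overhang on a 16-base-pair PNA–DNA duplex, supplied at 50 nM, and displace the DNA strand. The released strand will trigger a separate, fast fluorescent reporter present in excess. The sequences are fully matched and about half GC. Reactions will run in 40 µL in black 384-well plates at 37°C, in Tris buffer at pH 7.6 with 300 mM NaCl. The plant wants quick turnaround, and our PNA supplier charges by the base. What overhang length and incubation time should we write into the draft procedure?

I'll start with the speed we need. At least 50 − 5 = 45 nM of duplex remains throughout, and 90% completion takes 2.3 time constants. A five-minute read therefore needs 2.3/(45 × 10⁻⁹ × 300), or about 1.7 × 10⁵ per molar per second. DNA displacement with a six-base overhang often reaches around 10⁶, so six bases and five minutes looks attractive.

What could spoil that? The target is unstructured and fully matched, and the reporter is fast and in excess, so folding, mismatches and reporter lag don't worry me. The exchange is also favourable, because the product gains base pairs.

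But I've borrowed that rate from an all-DNA system. PNA binds DNA more tightly, which tempts me to shorten the overhang further, yet stability doesn't establish speed. The invader must also peel DNA off PNA through sixteen base pairs, and those stronger pairs could slow branch migration enough that a short overhang lets go first. An uncharged PNA overhang may also collapse on itself and be less accessible. I can't exclude a rate ten or a hundred times lower, and an incomplete reaction could still give a convincingly linear calibration while being sensitive to timing and temperature.

A longer overhang holds the invader while migration finishes, and the target allows 26 − 16 = 10 bases. Four extra bases are a modest cost against repeating the synthesis. Time is the other protection: an hour needs only 2.3/(45 × 10⁻⁹ × 3600), or about 1.4 × 10⁴ per molar per second.

I would write in a ten-base overhang and a 60-minute incubation. I think that will probably exceed 90%, although the rate remains unmeasured. Before fixing the procedure, I would record one time course in the actual plate, alongside a no-target well and a pre-annealed sample that defines full conversion. If it finishes much sooner, we can shorten the incubation on that evidence.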